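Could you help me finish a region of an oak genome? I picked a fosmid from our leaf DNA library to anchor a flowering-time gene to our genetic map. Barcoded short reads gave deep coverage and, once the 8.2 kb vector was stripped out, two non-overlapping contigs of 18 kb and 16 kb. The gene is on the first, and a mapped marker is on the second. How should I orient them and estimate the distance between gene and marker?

Short reads collapse identical vector copies, so a fosmid with two backbones and two independent inserts can assemble just like one insert broken by a repeat. Your gene and marker might even lie on different chromosomes. Your construct would measure 42.2 kb with one backbone or 50.4 kb with two, and both fit lambda's packaging range of roughly 38 to 52 kb. I cannot give you reliable odds, so I would proceed as follows.

First, restreak the clone to exclude a mixture. Look in the untrimmed reads for contig ends adjoining vector, expecting two for one insert and four for two. This clue rests on geometry and has not been validated, and mixed clones also give four.

Next comes the decisive work. Assemble the full circle from long reads, vector included, with every backbone spanned into unique flanks on both sides.

Finally, choose an enzyme that cuts each backbone once and spares the oak DNA. Expect one fragment per backbone, together matching the assembled length.

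Measure the distance only if the contigs connect through oak sequence alone. Otherwise, this marker cannot place your gene.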